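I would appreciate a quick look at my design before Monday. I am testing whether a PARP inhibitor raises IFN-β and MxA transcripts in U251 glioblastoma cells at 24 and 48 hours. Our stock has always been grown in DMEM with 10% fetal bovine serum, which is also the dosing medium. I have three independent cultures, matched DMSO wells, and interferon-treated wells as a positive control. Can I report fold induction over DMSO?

Yes, you can. Vehicle wells can mislead when glioblastoma cells are grown with human platelet lysate, which can activate interferon signalling before any drug is added. Your cells have only ever been in fetal bovine serum, so that concern does not apply, and you need no medium change or comparison.

Seed at equal density in one serum lot. For each well, subtract the reference gene Ct from the target Ct. Subtract the corresponding DMSO value from the same timepoint, and report 2^(−ΔΔCt) across your three cultures. Confirm that added interferon raises MxA.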